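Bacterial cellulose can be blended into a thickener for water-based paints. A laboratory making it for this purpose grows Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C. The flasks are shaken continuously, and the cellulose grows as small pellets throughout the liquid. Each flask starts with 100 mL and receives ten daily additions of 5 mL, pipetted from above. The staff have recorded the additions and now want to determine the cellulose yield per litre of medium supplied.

A hasty assessment would reject these cultures for being fed from above without an anchor, and would discard a sound batch. That objection belongs to static cultures intended to give one thick slab. There, daily feeds of only about 1 mm can submerge the floating pellicle, so that unbonded sheets form in succession. The remedy is to let the first pellicle grow into mesh of roughly 1 mm aperture, fixed at the original liquid level.

In these shaken flasks, the cellulose grows as suspended pellets. There is no floating pellicle for a feed to sink, so the feeding routine can stand and the usual gravimetric measurement applies.

Collect all the solids from each flask by filtration. Wash them in dilute alkali to remove cells and medium, rinse to neutrality, and dry to constant mass. Divide that mass by the total volume supplied, which is the initial 100 mL plus 50 mL of feed, or 0.150 L. Report the mean and spread across flasks in grams per litre.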